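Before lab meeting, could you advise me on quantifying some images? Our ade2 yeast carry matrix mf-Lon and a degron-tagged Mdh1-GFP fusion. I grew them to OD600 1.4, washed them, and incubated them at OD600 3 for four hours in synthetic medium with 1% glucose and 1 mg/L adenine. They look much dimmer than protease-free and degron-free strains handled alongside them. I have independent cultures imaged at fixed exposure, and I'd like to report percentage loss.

Go ahead with a standard background-corrected intensity comparison. This system can misleadingly appear inactive when ade2 yeast are harvested with plenty of adenine left, but four hours at 1 mg/L provides the limitation that degradation needs. Your images are suitable as they stand.

1. Outline cells in the transmitted-light image, so that those with little GFP remain in the analysis.
2. Measure mean green intensity per cell and subtract background, ideally using cells without GFP. Check that the brightest controls are not saturated.
3. Average the cells within each culture, and treat independent cultures as your replicates.
4. Calculate percentage loss as 100 × (1 − test intensity / protease-free intensity), using the four-hour values for both.
5. Plot every culture, and give the mean with a confidence interval.

Show the degron-free strain on the same graph, since its retained signal supports the reading that loss depends on the tag. You can present the result as protease- and degron-dependent loss of Mdh1-GFP fluorescence at four hours.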